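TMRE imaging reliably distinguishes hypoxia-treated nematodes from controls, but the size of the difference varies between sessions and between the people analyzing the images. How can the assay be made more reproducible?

My best bet is that dye loading and reoxygenation time drive the session differences, while region selection and thresholding drive the analyst differences. To see which matters more, have everyone analyze the same blinded images from two or three sessions.

1. Fix the timing. Potential changes quickly on reoxygenation, so keep the interval to imaging constant, mount small batches and alternate groups. Log oxygen and temperature during treatment.
2. Standardize loading. Use synchronized worms, single-use TMRE aliquots and the same food, concentration and duration, for example 100 nM overnight followed by an hour on dye-free plates. Load before hypoxia, since it alters feeding.
3. Keep imaging constant. Use the same tissue, laser power, gain and immobilization method. Avoid azide, which depolarizes mitochondria.
4. Script the analysis. Use one background subtraction and segmentation method, with exclusion rules agreed beforehand. Ideally, build masks from mitochondrial GFP, because thresholding TMRE discards the dimmest mitochondria.
5. Check for bright puncta at high magnification. After severe hypoxia, TMRE can stain mitochondrial protein aggregates in muscle, inflating the signal by an amount that depends on each analyst's threshold. If present, exclude them by one fixed rule, count them separately and compare results with and without exclusion.
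6. Include controls every session. Express results relative to same-day normoxic worms, and use FCCP to establish the floor.

Aim for about 20 worms per group in at least three independent sessions, treating session as a block in the statistics. If the effect still varies, try a longer hypoxic exposure, since yours may sit on the steep part of the response, where small differences matter most.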